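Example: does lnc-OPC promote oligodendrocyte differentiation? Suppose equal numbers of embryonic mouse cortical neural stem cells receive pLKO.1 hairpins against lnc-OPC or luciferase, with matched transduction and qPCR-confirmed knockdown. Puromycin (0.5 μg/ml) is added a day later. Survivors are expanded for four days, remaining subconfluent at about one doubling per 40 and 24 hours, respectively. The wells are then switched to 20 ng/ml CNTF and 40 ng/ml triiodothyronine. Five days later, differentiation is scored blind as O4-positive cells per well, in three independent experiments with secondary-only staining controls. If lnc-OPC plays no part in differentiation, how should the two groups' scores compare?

The number of O4-positive cells in a well depends both on how many precursors are present and on what fraction of them differentiate. The groups start equal, but they grow at different rates before differentiation begins. Could that gap be large enough to matter?

Four days is 96 hours. The luciferase controls complete four doublings, a 16-fold increase, while the knockdown cells complete 2.4 doublings, roughly a 5.3-fold increase. Neither reaches confluence, and the wells are switched without replating, so the knockdown wells enter differentiation with about a third as many cells. Any further unequal growth would widen the gap. Matched transduction, blind scoring and staining controls do nothing to correct this. To test differentiation itself, we should replate equal numbers of viable cells just before the switch and score O4-positive cells as a fraction of all nuclei.

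As designed, the knockdown wells should score roughly one third as many O4-positive cells as the controls, even though lnc-OPC plays no part in differentiation.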